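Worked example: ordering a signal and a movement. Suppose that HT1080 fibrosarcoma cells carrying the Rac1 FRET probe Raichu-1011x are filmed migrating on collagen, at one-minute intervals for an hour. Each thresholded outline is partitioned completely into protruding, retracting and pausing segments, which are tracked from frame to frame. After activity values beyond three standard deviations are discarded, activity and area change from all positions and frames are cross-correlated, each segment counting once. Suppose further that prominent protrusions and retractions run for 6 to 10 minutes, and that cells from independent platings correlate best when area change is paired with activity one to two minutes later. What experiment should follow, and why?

Next, stop protrusion abruptly while filming Rac1 activity. Add an actin polymerization inhibitor, such as latrunculin, partway through the recording, and compare edge FRET with that in vehicle-treated cells.

The reason is that Rac1 activity follows area gain by one to two minutes. Although Rac1 can drive protrusion, this order suggests that protrusion also feeds back to activate it, perhaps through new actin or adhesions. Timing alone cannot separate feedback from a shared upstream trigger with two different delays.

Could a few conspicuous events have created the lag? Movements lasting 6 to 10 minutes broaden the correlation peak, but their duration does not move it away from zero. Chance offsets in a handful of events could, but these would have to fall in the same direction in independent platings. With the whole outline sampled for an hour and the lag recurring, the order can be accepted.

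If feedback operates, edge activity should fall and its local pulses fade within minutes of arrest. Pulses that continue unchanged would favour an upstream trigger.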